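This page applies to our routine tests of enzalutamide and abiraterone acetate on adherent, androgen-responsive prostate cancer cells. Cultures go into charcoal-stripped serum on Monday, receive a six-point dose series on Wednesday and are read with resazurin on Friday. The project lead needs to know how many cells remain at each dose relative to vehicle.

1. Seed matched DNA and ATP wells for every dose, and base cell number on DNA. This matters most because either drug can raise fluorescence dose-dependently while DNA and ATP stay steady or dip, making an inhibitor resemble a stimulant.
2. Titrate density and dye incubation, starting with 3% reagent for two hours, because ratios require linear signals.
3. Run vehicle in both complete and stripped serum. Compare drugs with the latter, since deprivation alone depresses all three readouts.
4. Include drug and dye without cells to detect direct reduction. Neither these wells nor an untreated standard curve can detect altered reduction per cell.
5. Inspect morphology before lysis, since plate readings hide visible changes.
6. Subtract blanks, normalise to vehicle and calculate R = relative fluorescence / relative DNA. This gives the percentage overestimate, 100 × (R − 1).
7. Repeat independently, because the supporting evidence covers few lines from one laboratory. Report a reproducible R above one as increased reducing activity per unit DNA, and reserve "growth" for a rise in DNA or counts.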